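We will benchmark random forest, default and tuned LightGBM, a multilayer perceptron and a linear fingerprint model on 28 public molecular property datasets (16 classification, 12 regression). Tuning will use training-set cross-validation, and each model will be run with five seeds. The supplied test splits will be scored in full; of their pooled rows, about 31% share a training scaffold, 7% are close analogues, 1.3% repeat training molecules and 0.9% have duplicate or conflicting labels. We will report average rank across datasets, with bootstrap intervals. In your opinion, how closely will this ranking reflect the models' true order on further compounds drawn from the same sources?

Suppose the winner disappoints on new compounds, although cross-validation and seeds looked fine. I'd first suspect test rows that reward memorisation, since neither check would reveal them. Repeats and problematic labels together make up at most about 2.2% of rows. Even if one model gained ten percentage points of accuracy on those rows, its overall advantage would be only about 0.2 points. The real difference is probably smaller, because all five models can fit training molecules fairly well, and conflicting labels penalise them similarly. That could flip a near tie, but hardly a clear lead. The affected rows might cluster in a few small datasets, but one dataset moving a model by two places shifts its average rank by only 0.07. Reversing a substantial gap would need consistent distortion across many datasets.

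Next I'd wonder about the 31% sharing scaffolds and the 7% that are close analogues. These are numerous enough to matter if I wanted performance on unfamiliar chemistry. But further compounds from the same sources will also include familiar scaffolds and analogues, so this overlap largely belongs in the test. Tuning stays within the training data and adds no leakage.

I therefore expect the ranking to reflect the true order closely for compounds from these sources, with well-separated models keeping their places and near ties possibly swapping. I'd score the full splits as planned, bootstrap paired rank differences over datasets, and treat differences whose intervals span zero as unresolved.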